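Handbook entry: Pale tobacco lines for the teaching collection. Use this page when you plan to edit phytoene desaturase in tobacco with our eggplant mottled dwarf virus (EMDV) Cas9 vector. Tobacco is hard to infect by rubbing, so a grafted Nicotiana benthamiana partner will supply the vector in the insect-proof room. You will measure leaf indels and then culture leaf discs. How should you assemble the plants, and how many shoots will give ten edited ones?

1. Wedge-graft N. benthamiana onto a tobacco rootstock. Tobacco on top may seem natural, but its leaves get only about a third as much editing there.
2. Heal for seven days, then rub vector sap onto two scion leaves. The advantage is established for inoculation after healing.
3. Sequence young, symptomatic tobacco leaves about four weeks later, because their indel frequency sets the culture size.
4. Regenerate at least twice the shoots that frequency suggests, because shoots are edited only about half as often. If leaves read 40%, raise at least 50 shoots for ten edited ones.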